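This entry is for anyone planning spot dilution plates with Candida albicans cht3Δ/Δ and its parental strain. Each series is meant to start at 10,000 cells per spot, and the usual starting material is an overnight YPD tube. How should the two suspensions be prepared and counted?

1. Score cells per particle (m) microscopically in a few hundred particles per strain, because this mutant's broth clusters count once each.
2. If it clusters, try both strains on 30°C Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar), where it shows no evident defect. Grow for 24 hours, restreak for 14, then collect, wash and resuspend in PBS.
3. Rescore blind, using broth-grown mutant to confirm that you detect clusters.
4. If the strains match, proceed. Otherwise, multiply counts by each strain's m and record the inocula as nonequivalent.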